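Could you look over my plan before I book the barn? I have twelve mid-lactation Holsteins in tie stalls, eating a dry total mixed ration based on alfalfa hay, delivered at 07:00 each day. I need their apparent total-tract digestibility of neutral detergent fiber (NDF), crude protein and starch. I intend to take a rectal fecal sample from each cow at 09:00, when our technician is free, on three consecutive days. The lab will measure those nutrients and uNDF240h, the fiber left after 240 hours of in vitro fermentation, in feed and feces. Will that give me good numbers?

Fecal uNDF240h rises and falls over the day, proportionally more than fecal NDF does, so calculated fiber digestibility rises and falls with it. On a dry ration delivered once each morning, both tend to be lowest 0–4 hours after feeding and near their peak at about 12 hours. Your 09:00 samples would fall in the trough, and repeating that hour across cows and days would preserve the error. Allow for NDF digestibility reading roughly one to three percentage points low, although that range is too loose to serve as a correction. Crude protein digestibility also depends on timing, while starch appears insensitive.

I would proceed as follows.

1. Move collection to 15:00, about 8 hours after feeding, which should better approximate the daily mean. This is the change that matters most.
2. If you can manage two visits, collect instead at 19:00 and at the next 07:00 delivery. Average these 12- and 24-hour results so that peak and trough roughly offset each other.
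3. Keep the schedule for three days, and sample the ration on those days too.
4. With all concentrations on a dry matter basis, calculate each cow's digestibility (%) as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal nutrient / diet nutrient)].
5. In several cows, also cover the clock at 2–3 hour intervals and pool equal dry weights into one composite per cow. Subtract each cow's composite result from her shortcut result. If the differences consistently share one sign, change your sampling time.

That last check is worthwhile because the evidence for these hours is thin, and they have not been verified against total fecal collection. Your cows and ration suit the guidance well. If you switch to silage, or to evening or repeated feeding, measure the daily curve before choosing a time.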